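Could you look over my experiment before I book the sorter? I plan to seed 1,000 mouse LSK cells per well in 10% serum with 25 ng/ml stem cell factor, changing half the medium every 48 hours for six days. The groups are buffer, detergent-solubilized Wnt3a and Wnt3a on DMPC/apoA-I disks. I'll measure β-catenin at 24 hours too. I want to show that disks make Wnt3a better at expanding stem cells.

The most important change is to add empty disks. They can lift both total cell yield and LSK yield above buffer, so loaded disks could beat soluble Wnt3a without making the protein any more potent. Don't assume the carrier works against you because HDL curbs progenitors in fat-fed mice or LDL-treated cultures. There it may merely reverse the push from cholesterol.

Prepare the empty disks with the same DMPC and apoA-I, dose them equally, and replenish them at the same feeds. Give your controls matching detergent, and titrate the empty disks across the full six days. This effect has had little independent checking, so establish it in your hands.

At harvest, report viable cells and LSK cells, the latter being viable count multiplied by the LSK share of viable cells. Calculate empty ÷ buffer for the carrier and loaded ÷ empty for the added Wnt3a, using paired comparisons across separate experiments.

Keep the β-catenin assay, but expect that carrier-driven growth may leave it unchanged. Finally, LSK is a surface phenotype, so claiming more functional stem cells will take transplantation.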